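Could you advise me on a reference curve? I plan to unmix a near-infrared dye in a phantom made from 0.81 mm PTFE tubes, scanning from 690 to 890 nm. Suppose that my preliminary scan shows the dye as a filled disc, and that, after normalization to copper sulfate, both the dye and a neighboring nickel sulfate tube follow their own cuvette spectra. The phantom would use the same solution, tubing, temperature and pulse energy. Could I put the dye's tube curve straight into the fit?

Yes. A tube curve needs setting aside when it behaves as ICG does in narrow PTFE, where the image is a ring, the spectrum moves about 20 nm redward and the bands even out, although nickel still matches its absorbance.

Your filled disc would not be enough alone, but you would also have both spectral matches. Nickel's vouches for the scanner, and the dye's vouches for the reference under the very conditions you intend to use. Take the background-subtracted, copper-normalized curve, enter it in your unmixing matrix and run the phantom.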